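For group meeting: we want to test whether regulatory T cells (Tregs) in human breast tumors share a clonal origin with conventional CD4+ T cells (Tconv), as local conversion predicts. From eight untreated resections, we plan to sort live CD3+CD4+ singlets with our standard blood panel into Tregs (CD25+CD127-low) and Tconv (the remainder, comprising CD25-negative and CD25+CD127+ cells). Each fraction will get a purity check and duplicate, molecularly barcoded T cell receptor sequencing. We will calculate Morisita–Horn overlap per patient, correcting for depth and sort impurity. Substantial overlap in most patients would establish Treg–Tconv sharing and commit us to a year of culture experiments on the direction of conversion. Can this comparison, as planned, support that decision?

The inference needs a receptor found in both tubes to have come from two different cell types. I should work out how else it could get there.

Sequencing error and uneven sampling are addressed by barcodes, duplicates and depth correction. Singlet gating limits doublets, and the purity check estimates physical missorting. Unrelated cells can generate the same receptor, but that is unlikely to produce substantial nucleotide-level overlap in most patients.

That leaves the gate itself. CD25+CD127-low identifies Tregs reasonably well in blood, where most conventional cells are resting. In a tumor, conventional cells meeting antigen can raise CD25 and lower CD127. An expanding conventional clone could therefore put its recently stimulated members in my Treg tube and the rest in my Tconv tube, without any conversion. Assigning CD25+CD127+ cells to Tconv doesn't rescue those that have lost CD127. In the other direction, true Tregs with little CD25 would land among the Tconv.

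Would the impurity correction catch this? It would not, because these cells really have the markers they were sorted on and would look pure on reanalysis. Duplicates would agree too.

Could the effect be too small to matter? Morisita–Horn is dominated by abundant clones, and antigen-stimulated clones are the ones most likely both to expand and to straddle the gate. A few could produce substantial overlap. Because the same activation biology could operate in every tumor, consistency across eight patients offers no protection.

I need lineage evidence independent of the sorting markers. FOXP3 staining would help, but activated human conventional cells can express it transiently. Bulk FOXP3 demethylation would estimate contamination without telling me which clones are responsible. Identity has to be tied to the receptor in each cell.

As planned, the comparison cannot establish sharing or justify the year of culture. I would run paired single-cell RNA and receptor sequencing on both fractions, and commit only if the same clones contain both cells with a full Treg program and clearly conventional cells, with activated Tconv classified separately.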